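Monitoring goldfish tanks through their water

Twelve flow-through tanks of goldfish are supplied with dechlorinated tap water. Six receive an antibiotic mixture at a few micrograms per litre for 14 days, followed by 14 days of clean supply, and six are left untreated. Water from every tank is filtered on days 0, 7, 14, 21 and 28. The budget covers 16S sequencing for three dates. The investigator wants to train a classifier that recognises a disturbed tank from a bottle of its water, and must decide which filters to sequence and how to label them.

Water must be labelled by its own divergence from same-day controls. Fish skin can stay altered for weeks, but the shift in water can fade within a week of washout, plausibly because water exchange removes drugs and suspended bacteria together. Calling days 14 and 28 both disturbed could leave half the positives resembling controls. The classifier would probably raise more false alarms and learn to recognise individual tanks.

Freeze every filter, and sequence treated and control tanks from day 14 first, since they offer the best-supported contrast. Add day 0. Spend the third date on washout to test fading, or on day 7 to test early detection.

Set aside two tanks per group for testing. In the remaining eight, subsample to equal read depth and calculate Bray–Curtis dissimilarity, Σ|x − y| / Σ(x + y), where x and y are each taxon's counts in two samples. Run PERMANOVA separately for each date, permuting whole tanks, because untreated water also drifts. Compare treated-to-control distances with control-to-control and baseline distances.

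Read R², the treatment sum of squares divided by the total, beside the p value. For two groups totalling n independent samples, it averages 1/(n − 1) by chance, or about 0.14 here. Three tanks per group could never give p below 0.1.

Label controls and baselines undisturbed, and label treated day 14 samples disturbed once their divergence is confirmed. Treat day 7 as uncertain, since a low dose can need two weeks to show clearly. Give days 21 and 28 the provisional label "no detectable disturbance", changing it only if excess divergence remains. Omit ambiguous sets and record exposure history separately. Finally, check that scores in the test tanks rise during exposure and fall afterwards.

These timings rest on limited evidence from cool tanks that cleared drugs quickly, and low power may explain some apparent fading. Measure them afresh for ponds, recirculating systems, therapeutic doses or lingering residues. Control-like water does not prove that either water or fish have fully recovered.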